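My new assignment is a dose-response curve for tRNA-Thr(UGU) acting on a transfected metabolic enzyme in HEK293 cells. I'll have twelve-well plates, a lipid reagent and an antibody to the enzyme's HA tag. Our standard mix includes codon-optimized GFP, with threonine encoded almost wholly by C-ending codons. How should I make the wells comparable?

Whatever I divide by will have sat in the treated cells too. Division removes a shared nuisance cleanly only if nothing else shifts the divisor. That's why the two signals of the calcium dye Fura-2 don't automatically cancel fading: they can dim unequally, and the drift distorts the peaks.

GFP is tempting because it tracks delivery. But if it also climbs with dose, it will flatten my curve, and I'll judge the enzyme less sensitive than it is.

With this tRNA in this line, I should expect that climb. Optimized GFP responds even though its codons are conventionally assigned elsewhere, possibly through wobble pairing. I'll therefore use total protein, or an endogenous protein that I've checked against it. Fold change will be enzyme over loading at each dose, divided by enzyme over loading with no added tRNA. GFP gets its own curve, calculated identically, both with and without the enzyme plasmid. To handle delivery, I'll average several independent transfections.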